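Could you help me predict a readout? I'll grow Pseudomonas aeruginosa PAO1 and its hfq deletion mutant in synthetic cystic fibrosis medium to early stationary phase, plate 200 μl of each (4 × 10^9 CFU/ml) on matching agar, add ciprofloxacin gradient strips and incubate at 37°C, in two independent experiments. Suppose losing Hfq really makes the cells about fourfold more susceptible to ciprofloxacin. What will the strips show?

If these strips gave a misleading answer despite even lawns and agreement between experiments, the likeliest unseen cause would be the inoculum. Each plate receives 8 × 10^8 CFU, roughly fifty to a hundred times a standard swabbed inoculum, and repeating the experiment would reproduce any resulting bias.

To erase a fourfold difference, however, crowding would have to raise the mutant's endpoint about four times more than the wild type's. Large inoculum effects typically arise when cells destroy or sequester the drug, as with β-lactams and β-lactamases. PAO1 does not appreciably destroy ciprofloxacin, and the cells occupy a tiny volume compared with the agar supplying it. Fluoroquinolone inoculum effects are usually modest, and the stationary-phase cells will resume growth on fresh medium. A shift of roughly one doubling dilution, largely shared by both equally loaded strains, is more likely.

The dense lawn could also obscure the edge. At rough frequencies of 10^-8 to 10^-7, each plate could carry several to dozens of spontaneous resistant mutants. Those near the strip would form scattered colonies, too few to fill the ellipse. Deposited and filamenting cells may add a faint haze, but the boundary of confluent growth should remain readable.

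Finally, the hfq mutant grows more slowly, so an early reading could exaggerate its susceptibility. This is unlikely to overturn the comparison once both lawns are established, and reading at about 24 hours and again later would reveal it.

The strips should show a larger inhibition ellipse for the mutant, meeting the scale at about a quarter of the PAO1 value, give or take a dilution step. As a rough illustration, PAO1 might read 0.25–0.5 μg/ml and the mutant 0.06–0.125 μg/ml. Both should be read at the edge of confluent growth, with isolated colonies noted separately, and reported as apparent MICs for this medium and inoculum.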